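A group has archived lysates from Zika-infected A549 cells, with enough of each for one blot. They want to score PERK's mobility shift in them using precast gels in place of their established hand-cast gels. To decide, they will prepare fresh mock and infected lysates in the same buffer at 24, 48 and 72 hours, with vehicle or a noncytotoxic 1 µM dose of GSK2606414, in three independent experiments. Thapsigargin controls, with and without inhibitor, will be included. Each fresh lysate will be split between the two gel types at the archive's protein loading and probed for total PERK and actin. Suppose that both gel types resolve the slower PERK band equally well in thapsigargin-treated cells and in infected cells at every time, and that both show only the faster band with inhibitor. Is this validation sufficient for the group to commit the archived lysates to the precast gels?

With only one blot per archived lysate, the failure I most want to exclude is a gel that merges the two PERK bands and makes activation look absent. PERK is large and its phosphorylation shift is modest, so gel chemistry could matter. Thapsigargin alone would be an easy test, because it drives a stronger response than infection may. Here, however, the precast gels also resolve the shift in infected cells at all three times, which is the signal the group actually needs to score.

Is the slower band really activated PERK? It appears with thapsigargin and disappears with a PERK inhibitor, while the faster band remains, as I would expect for autophosphorylation. The inhibitor can affect other kinases at 1 µM, but that is a strained explanation for this pattern in PERK itself, and the dose is not killing the cells. A gel artefact would hardly follow drug treatment in the same way on both gel types.

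I also see little room for the comparison to flatter the precast gels. Splitting each lysate removes biological differences between the paired lanes, and three independent experiments make a lucky run unlikely. The buffer and protein loading match the archive, so salt, detergent and overloading have been tested under the relevant conditions. Because the readout is a finished blot, transfer and detection have been tested too.

The remaining difference is storage. Archived lysates could have lost some phosphorylation or suffered proteolysis, and fresh ones cannot reveal that. Such damage would already be in the tube, though, and would compromise a hand-cast gel as well. Nothing here suggests that it has happened or that it would affect the precast gels more. Spending irreplaceable samples on a further comparison would carry a definite cost with little prospect of changing the choice.

I consider the validation sufficient, with high confidence that the precast gels will show what the established gels would have shown. The group should commit the archive to them, using the conditions just tested.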